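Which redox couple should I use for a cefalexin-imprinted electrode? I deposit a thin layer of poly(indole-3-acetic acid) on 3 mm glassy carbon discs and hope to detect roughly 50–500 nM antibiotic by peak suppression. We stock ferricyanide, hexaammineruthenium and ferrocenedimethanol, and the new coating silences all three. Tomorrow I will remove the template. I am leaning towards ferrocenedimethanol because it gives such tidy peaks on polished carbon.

Go with ferricyanide. It can look like a bad match for a negatively charged polymer that suppresses its signal, but your measurement depends on suppression surviving extraction. Template removal can take away about half the thickness. Your other two probes then react so easily that they largely miss rebinding, however well they are blocked today.

Try half an hour in stirred 0.1 M NaOH, since methanol or longer treatment can weaken rebinding. Read in 10 mM ferricyanide in phosphate buffer, pH 7.4, by differential pulse voltammetry from +0.55 to −0.30 V versus Ag/AgCl (100 mV, 50 ms pulses, 20 mV/s). You want a clear peak, I₀, that remains well short of the polished disc's.

Incubate for about 30 minutes in stirred cefalexin without probe, using identical water rinses before and after, and read I. Plot (I₀ − I)/I₀ against log concentration over 10–1000 nM, with a new film each time.

Include blanks and non-imprinted discs, whose slope can be nearly as steep, and expect cefadroxil, cefaclor and ampicillin to bind too. This advice has a narrow basis, so compare probes again if ferricyanide remains completely blocked.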